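To study leaves that cannot repair light damage, physiologists stop chloroplast protein synthesis with streptomycin. The drug also slows removal of the protective pigment zeaxanthin, although the enzyme concerned is made elsewhere in the cell. The link appears to be indirect. The general difficulty is that a process can be altered by an inhibitor that was never aimed at it.

**Worked case**

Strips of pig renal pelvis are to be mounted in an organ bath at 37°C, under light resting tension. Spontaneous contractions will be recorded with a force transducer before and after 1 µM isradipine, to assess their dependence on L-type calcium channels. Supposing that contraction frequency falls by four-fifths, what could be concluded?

The inference depends on one inhibitor changing one thing. If it also weakens another process that sustains the response, both losses are charged to the named target. Isradipine has such a second action, on T-type channels. Unlike streptomycin's, this action is direct, so a different blocker may help to separate the two. Calling the rhythm four-fifths L-type dependent could be an overstatement.

The result would establish only isradipine sensitivity. Pig tissue needs its own check, but in mouse pelvis 1 µM isradipine abolishes detectable calcium waves, while 1 µM nicardipine spares their frequency and propagation. T-type block and the lower sensitivity of L-type Cav1.3 are the respective, untested explanations. Obtain curves from 1 nM to 10 µM for both dihydropyridines and the T-type blocker TTA-A2, with vehicle controls. Infer L-type dependence if both dihydropyridines suppress activity below 1 µM.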